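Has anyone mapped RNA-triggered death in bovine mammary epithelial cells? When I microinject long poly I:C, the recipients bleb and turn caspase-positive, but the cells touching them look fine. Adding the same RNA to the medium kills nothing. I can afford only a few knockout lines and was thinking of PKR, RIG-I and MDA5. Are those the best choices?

I would make PKR, TRIF, PKR/TRIF double and MAVS knockouts. MAVS covers both RIG-I and MDA5 signalling, while TRIF covers the endosomal route you have left out.

A needle does not guarantee purely cytosolic sensing. HeLa cells need TRIF and endosomal acidification for full, fast killing even after injection. That signal barely kills until PKR blocks translation and the caspase 8 inhibitor cFLIP runs down, so your medium control and healthy neighbours cannot dismiss it. Bovine cells may have different TLR3 and cFLIP levels, so test this directly.

Film the injected lines from 3 to 24 hours to catch partial protection. Also inject after separate six-hour treatments with 20 µM chloroquine and 20 mM ammonium chloride, confirming that G3BP1/TIAR granules still appear.

Above all, pair the stimuli. Give PKR knockouts expressing gyrase B–PKR 10 nM coumermycin, 5 µg/ml external poly I:C, or both. Multiply the two single-treatment surviving fractions. Combined survival below that product suggests cooperation, which should depend on TRIF. Knock out TLR3 before naming it as the receptor.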